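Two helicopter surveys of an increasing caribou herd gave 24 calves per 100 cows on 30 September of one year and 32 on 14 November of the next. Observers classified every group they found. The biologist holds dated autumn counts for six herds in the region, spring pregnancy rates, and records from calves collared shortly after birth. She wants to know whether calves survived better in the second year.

An observed ratio depends on which animals are found as well as which are alive. With negligible cow mortality, we can write R = F × S × D, where F is the spring proportion of cows pregnant or with calves, S is calf survival, and D is the detectability of calves relative to cows.

S can only fall through autumn. However, D rises if mothers join conspicuous groups later than other cows, so R can rise despite deaths. This mechanism is untested, but it shows why the slope must be estimated from data.

Approximating the product by a line, and allowing for long-term change, gives R = a + b × day + c × year, with a random herd intercept. Fit growth and decline periods separately, since their slopes can differ. If dates drifted steadily over the years, b and c cannot be separated.

Moving along this line to a reference day within the sampled autumn range gives adjusted R = R − b × (day − reference day). These surveys are 45 calendar days apart, so their adjusted difference is 8 − 45b calves per 100 cows. It vanishes at a slope of just 0.18 per day. Evaluate it at both confidence limits of b, significant or not, and include sampling error. Without local history, try slopes from slightly negative to about half a calf per 100 cows daily, as scenarios only. If zero remains plausible, better survival is not established.

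Dividing the adjusted ratio, expressed per cow, by F then estimates survival, provided D is near one on the reference day. Overlooking barren cows inflates F and lowers the estimate.

Collars provide a check on survival to the same day. Because later-born calves tend to fare worse, fit a Cox model with collaring date and average its predictions over the herd's birth dates. Expect only partial agreement.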